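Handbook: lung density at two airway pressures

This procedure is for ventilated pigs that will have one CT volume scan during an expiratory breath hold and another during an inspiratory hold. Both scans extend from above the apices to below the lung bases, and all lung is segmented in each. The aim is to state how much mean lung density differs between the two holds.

Breathing motion can mislead when one fixed slice is treated as the same tissue throughout. In pigs on contrast-enhanced dynamic CT, lung midway between carina and diaphragm is denser cranially, so its movement probably masks some of the inspiratory fall. That result varies between labs, and single-slice users should check their neighbouring slices.

Here, both scans contain the entire lung. Tissue that moves caudally remains inside the analysed volume, so the ordinary comparison is right.

1. Segment each scan with the same rules, including collapsed lung, so that both masks represent the same organ.
2. Average the Hounsfield values over all lung voxels in each scan. Averaging slice means equally would give small slices too much weight.
3. Subtract the inspiratory mean from the expiratory mean, so that a fall in density has a positive value.
4. Record the pressure and duration of each hold, because these define the states being compared.
5. Report the difference as the whole-lung density fall between those breath holds, with no adjustment for motion.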